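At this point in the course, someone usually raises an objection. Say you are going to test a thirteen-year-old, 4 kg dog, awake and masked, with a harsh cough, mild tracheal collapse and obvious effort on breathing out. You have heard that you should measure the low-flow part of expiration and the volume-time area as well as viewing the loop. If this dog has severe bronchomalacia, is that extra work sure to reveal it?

You can expect it to reveal the abnormal breathing. In dogs like this, both measurements clearly separate severe bronchomalacia from health, and concavity indices do not. The air leaves in a rush, and then a trickle takes up around three quarters of expiration. Since the trickle carries hardly any volume, the loop gives it hardly any room, and you see no scooping or flattening.

So put time on the horizontal axis, using five to ten clean, repeatable breaths. Start the clock when expiratory flow sinks below a quarter of its peak, stop it at end expiration, and divide by the whole expiratory time. Next, plot volume falling from tidal volume to zero, and express the area beneath it as a percentage of tidal volume times expiratory time. Our starting cutoffs, which have not been validated, are a fraction over 0.14 or an area at or under 31%.

Will that name the disease? No, because the pattern is not known to be specific to bronchomalacia. For this dog, expect both flags, report them with the loop, and book the bronchoscopy.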